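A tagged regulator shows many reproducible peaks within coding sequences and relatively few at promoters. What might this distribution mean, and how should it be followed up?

It may well be real binding. Many bacterial regulators occupy sites within genes, often with no effect on transcription, and since nearly 90% of a typical bacterial genome is coding, even a few promoter peaks can represent enrichment. Some internal sites control unannotated or antisense promoters, regulate the next gene, or impede elongation. The main alternative is artefactual enrichment of highly transcribed genes, which also reproduces well.

I'd start with motif discovery on about 100 bp around each summit, treating coding and promoter peaks separately. Sharp peaks centred on the same motif in both sets argue for direct binding. Broad, motif-free signal that tracks expression suggests artefact or association with RNA polymerase, while broad AT-rich domains suggest a nucleoid-structuring role. Compare against an untagged IP, since input won't reveal IP artefacts. Also check that the tagged protein complements the deletion and is at native levels, because overexpression fills weak sites. If it's a response regulator, low phosphorylation can also shift binding from promoters to other sites. Only some behave this way, so check whether activating conditions raise phosphorylation on a Phos-tag gel and strengthen promoter peaks relative to coding ones.

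For function, overlay the peaks with transcription start sites and strand-specific RNA-seq from wild type and mutant under activating conditions. Then disrupt the motif at three to five sites with synonymous changes, and measure binding by ChIP-qPCR alongside local transcription. Losing both binding and regulation is strong evidence of direct control. If only binding disappears, report the site as occupied with no detectable effect under those conditions.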